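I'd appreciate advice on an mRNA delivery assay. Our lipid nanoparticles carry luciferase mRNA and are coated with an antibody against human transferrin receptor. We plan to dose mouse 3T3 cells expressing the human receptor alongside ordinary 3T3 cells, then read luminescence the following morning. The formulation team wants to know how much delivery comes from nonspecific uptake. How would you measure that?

Cells lacking a human receptor can still carry something that its antibody recognizes. An EGFR-targeted herpes simplex virus shows blockable replication in parental hamster J cells, probably through hamster EGFR. For your particles and mouse cells, that is a risk to check.

1. Dose both lines alone, with excess free targeting antibody, and with an equal amount of isotype antibody. Add the antibodies beforehand and keep them present. A different blocking clone could miss the mouse receptor.
2. Stain ordinary 3T3 cells for the receptor.
3. Examine their luminescence. Loss with the blocker alone indicates a specific target, probably mouse transferrin receptor. Loss with both antibodies suggests a nonspecific antibody effect.
4. Before treating blocked engineered wells as background, titrate the blocker to a plateau near the signal from irrelevant-antibody particles.
5. Given a complete, specific block, start by subtracting blocked from unblocked readings within each line. This measures delivery only where light output is proportional to it.

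If free antibody suppresses the engineered signal and leaves the parental signal unchanged, give the team the parental value as nonspecific background.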